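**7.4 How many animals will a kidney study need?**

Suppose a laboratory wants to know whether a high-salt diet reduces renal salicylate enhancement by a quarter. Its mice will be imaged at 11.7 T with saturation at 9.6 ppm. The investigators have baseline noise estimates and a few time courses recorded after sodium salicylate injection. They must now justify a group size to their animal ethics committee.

Settle the agent before counting animals, because injected salicylate does not define the maximum signal. Aspirin DL-lysine, initially silent but rapidly hydrolyzed, can roughly triple kidney contrast, apparently through better delivery.

Evidence is limited and concerns healthy kidneys, so pilot both intravenously at equal, tolerated molar doses. Measure baseline-subtracted 1 − (saturated/unsaturated signal) at the 30–40 minute peak. For 80% power at two-sided 5% significance, each group needs approximately n = 16σ²/δ², where σ is the between-mouse standard deviation and δ is a quarter of mean enhancement. Tripling contrast could cut numbers severalfold, provided measurement noise dominates σ.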